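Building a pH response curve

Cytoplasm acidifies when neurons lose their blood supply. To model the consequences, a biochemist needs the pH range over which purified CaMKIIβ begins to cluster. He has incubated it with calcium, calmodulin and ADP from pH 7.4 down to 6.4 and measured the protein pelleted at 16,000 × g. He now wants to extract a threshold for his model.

Most people would start by fitting the existing points. However, this force misses most β clusters, which are probably smaller or less compact than α clusters, so the fit could give a false threshold or none.

Repeat the series with stock pre-cleared for 45 min at 100,000 × g and 4 °C. Collect the clusters at that same force and temperature for 30 min, alongside non-induced controls. Calculate pellet/(pellet + supernatant), and fit its rise above background. This spin is a working condition, so do not assume that it recovers every cluster.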